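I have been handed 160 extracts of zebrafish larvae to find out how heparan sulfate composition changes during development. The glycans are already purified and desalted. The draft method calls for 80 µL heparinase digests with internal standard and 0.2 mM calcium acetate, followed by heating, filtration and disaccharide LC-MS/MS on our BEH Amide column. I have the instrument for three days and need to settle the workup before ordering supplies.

Heating takes care of the enzymes, but where does the calcium go? It passes through the ultrafilter and reaches the column with every injection. BEH Amide reportedly loses separation quickly with such digests unless EDTA is added. Merging isomers could inflate a peak, and I might mistake that for development.

I will therefore bring each finished digest to 2.5 mM EDTA. With 50 mM stock, I need 80 × 2.5 / (50 − 2.5), or 4.2 µL. It cannot go in earlier because the enzymes use calcium. Then I will heat at 95 °C for 10 minutes, centrifuge, filter and add an equal volume of acetonitrile, treating calibrators and blanks alike.

I should order 30 kDa regenerated cellulose plates, since polyethersulfone and polypropylene ones can shed PEG-like polymers.

The evidence for column protection is informal, and calcium is only the presumed cause, so I will follow isomer resolution in a pooled extract throughout. Any signal cost can be checked with and without EDTA on our spare column.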